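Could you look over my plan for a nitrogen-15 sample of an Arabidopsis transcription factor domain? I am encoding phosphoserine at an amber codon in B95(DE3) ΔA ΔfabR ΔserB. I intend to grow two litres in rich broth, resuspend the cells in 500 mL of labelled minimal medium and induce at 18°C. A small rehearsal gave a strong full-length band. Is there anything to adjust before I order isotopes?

Your strain lacks release factor 1, so failed phosphoserine insertion still gives full-length protein, with an ordinary amino acid substituted. Your plan could leave up to 90% unphosphorylated.

Instead, dilute a non-inducing overnight starter 1:100 straight into complete labelled medium, such as Celtone complete. Never concentrate the cells. Add 1 mM IPTG at OD600 0.6–0.8 and express at 37°C, approaching 25°C only if solubility demands it.

Roughly 80–90% phosphorylation is achievable, but evidence across sites is thin. Pilot unlabelled first, checking purified protein on a Phos-tag gel beside an unphosphorylated control.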